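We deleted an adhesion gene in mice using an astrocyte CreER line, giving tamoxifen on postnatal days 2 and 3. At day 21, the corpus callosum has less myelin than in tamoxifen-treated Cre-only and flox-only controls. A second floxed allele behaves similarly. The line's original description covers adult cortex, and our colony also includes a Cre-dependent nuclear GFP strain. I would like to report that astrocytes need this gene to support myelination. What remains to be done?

Count which cells your line recombines in the young corpus callosum before you name astrocytes. Its reputation comes from another age and region. In newborns, many astrocyte promoters are also active in progenitors that produce oligodendrocytes, and every descendant inherits the deletion. Your myelin defect could therefore arise in the myelinating cells themselves. Neither the controls nor the second allele can expose this, since both deletions depend on the same CreER line.

1. Cross the line to the nuclear GFP strain, because nuclei are easier to count than tangled processes. Keep the experimental tamoxifen dose and schedule, and collect at day 21.
2. Image sections spanning the region where you measured myelin. Score the overlying cortex separately.
3. Identify cells with the GFP channel hidden. Use Aldh1l1 for astrocytes, Sox10 for the oligodendrocyte lineage and NeuN for cortical neurons, with a DNA counterstain. Then record which nuclei are green.
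4. Calculate coverage for each type as its green nuclei divided by all its nuclei. Calculate specificity as green astrocyte nuclei divided by all green nuclei. Oligodendrocyte lineage cells greatly outnumber astrocytes here, so even modest coverage of them can make specificity poor. Check your cell densities against published values for this age.
5. Name every substantially labeled population. If both are labeled, write that the gene is required in the recombined cells, which include astrocytes and oligodendrocyte lineage cells.
6. To narrow that claim, repeat the deletion with a line or induction schedule that spares the oligodendrocyte lineage, verified by the same counts. A persisting defect supports an astrocyte requirement.

GFP makes a population a candidate without showing that it causes the defect. Reporters and floxed genes can also recombine with different efficiencies, so confirm loss of the gene product in the cells you finally name.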